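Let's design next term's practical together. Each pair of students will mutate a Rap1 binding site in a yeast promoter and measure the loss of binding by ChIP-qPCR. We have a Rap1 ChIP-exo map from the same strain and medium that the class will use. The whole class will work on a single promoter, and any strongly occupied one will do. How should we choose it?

You may remember that ChIP-exo misses some Rap1 targets, and that for Hap2/3/5 it can miss around a third of occupied sites. That becomes a problem when you argue from an absence, saying that a responsive gene has no peak and must be indirect.

If that were our argument, we would have work to do. We would count how many independently established targets the map recovers. Then we would look for the missing ones, and for responsive genes with motifs, in another good dataset. For Rap1, ChIP-seq finds most of the targets that ChIP-exo misses, while naming roughly double the number of genes. Since even two negatives leave binding possible, we would hold on to factor-dependent genes with a proximal motif as candidates.

If known targets still failed to appear, we would mutate or footprint the candidates' motifs. For a UV footprint, you need neighboring pyrimidines in the site, and you map pyrimidine dimers in irradiated cells and irradiated naked DNA at about 30 times the usual yeast CPD-seq depth. You train a classifier on normalized differences at known bound and presumed unbound motifs, score the candidates, and check that the footprints go away without the factor.

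Now look at what our practical asks for. We need one strongly occupied promoter, and any will do. We are making no claim about the promoters we pass over. If the map leaves out many perfectly good sites, we just have a shorter menu, and a strong peak over a motif is as convincing as it ever was. A second dataset or a footprinting experiment would only offer more choices that we don't need.

So we choose in the ordinary way. Sort the promoter peaks by strength, take a strong one centered on a single clear Rap1 motif, and order the primers.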